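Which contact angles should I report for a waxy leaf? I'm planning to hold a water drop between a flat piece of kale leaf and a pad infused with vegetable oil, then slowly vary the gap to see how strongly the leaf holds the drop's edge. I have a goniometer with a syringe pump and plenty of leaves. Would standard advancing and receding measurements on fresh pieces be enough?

A solid's contact angles can change once oil reaches it, and a bridge can carry that oil. For slowly cycled glycerol–water between silanized glass and a silicone-oil-infused surface, the glass's range widens and loses its plateaus, while the infused end does most of the sliding. Kale and vegetable oil may behave differently, so check them.

Slowly grow and shrink a drop on the leaf until its edge advances and recedes. Let a little oil reach it, then repeat. Do this on several spots, alongside oil-free controls cycled equally long.

If the range widens beyond the controls' drift and scatter, discard the dry angles. That result doesn't tell you why it widened. If the range narrows or stays the same, you still can't treat the leaf as slippery or dry, because the bridge may deliver a different amount of oil.

Bridge measurements show each end's response, although nobody has yet tested their predictions against dry-angle ones. For your report, cycle the actual leaf-and-pad bridge and give angle and contact radius against gap at both ends.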